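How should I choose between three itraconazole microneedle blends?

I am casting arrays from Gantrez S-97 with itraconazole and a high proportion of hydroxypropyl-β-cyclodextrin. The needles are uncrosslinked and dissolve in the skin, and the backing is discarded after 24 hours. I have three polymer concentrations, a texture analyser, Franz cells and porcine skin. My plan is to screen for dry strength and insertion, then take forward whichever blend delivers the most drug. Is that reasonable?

Go ahead with your plan, screening mechanically and then choosing on delivery.

Gantrez alongside a lot of this cyclodextrin does deserve a second look when the needles are a crosslinked Gantrez/PEG hydrogel that must be withdrawn whole. Limited evidence indicates that those can break off in skin beneath a cyclodextrin-rich reservoir despite good dry strength. Your needles dissolve, however. They have no crosslinked network to preserve and are supposed to stay behind, so the ordinary workflow fits.

1. Inspect the arrays after demoulding and reject any with bubbles or incomplete needles. Store the rest with desiccant, since absorbed moisture can soften them.
2. Dissolve several arrays from each blend and assay their itraconazole content. You need the actual loading to compare them fairly.
3. Compress fresh arrays at your intended application force. Calculate percentage height reduction as 100 × (initial height − final height) / initial height, and judge it against a limit set beforehand.
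4. Apply each blend to skin with that same force and check how many needles penetrate. Drop any blend that bends or inserts unevenly.
5. Lift separate patches at a few time points to confirm that the needles dissolve within the wear period. Shrinking needles and a bare backing are what you hope to see.
6. Run replicate Franz cells for 24 hours with the skin surface near 32 °C, spreading skin from each donor across the blends. Itraconazole is very poorly soluble, so verify that your receptor medium maintains sink conditions, and correct for the volume removed at each sampling.
7. Assay the receptor fluid, skin, surface residue and used backing. This shows where the dose went and whether recovery is adequate.

Among the blends that insert reliably, pick the one that most consistently gets the required amount to your target, whether that is the skin itself or the receptor fluid.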